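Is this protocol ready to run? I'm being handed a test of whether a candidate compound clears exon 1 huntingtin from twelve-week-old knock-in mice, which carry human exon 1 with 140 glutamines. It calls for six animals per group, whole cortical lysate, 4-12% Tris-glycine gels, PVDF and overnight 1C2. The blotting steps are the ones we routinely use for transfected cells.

The method comes from samples with plenty of target, and I'll be applying it to samples with very little. Abundance can conceal poor capture or weak recognition, because a small fraction of a lot still gives a signal. At natural levels, that same fraction may be invisible.

In knock-in brain, 1C2 can fail to show exon 1 huntingtin, long repeat notwithstanding, and PVDF can lose it. Empty treated lanes would look like clearance until I saw that the vehicle lanes were empty too, and I'd have spent the samples without testing the compound.

It needs changing first. I'll use mEM48, titrated from 1:50, on nitrocellulose. That antibody also sees aggregates, so transferring the stacking region should help me tell removal from aggregation. I'll look near 50 kDa and stick to one gel system, as Tris-acetate can roughly double the apparent size. Since labs don't all agree on these choices, I'll pilot the old and new methods on untreated cortex. Before proceeding, I want a band that lines up with a repeat-matched exon 1 transgenic control and is missing from wild type.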